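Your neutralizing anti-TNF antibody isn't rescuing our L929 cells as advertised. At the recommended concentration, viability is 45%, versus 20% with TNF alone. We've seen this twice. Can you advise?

The likeliest explanation is too much TNF for that amount of antibody. A rise from 20% to 45% suggests it is neutralizing, but a recommended concentration only applies at the TNF dose used to establish it. Check whether the datasheet figure is an ND50, too. That would predict only about 60% viability in your assay, and full rescue often takes five to ten times more.

One plate should settle it. Titrate TNF alone from about 1 pg/mL to 10 ng/mL, and run threefold antibody dilutions starting at 30 times the recommended concentration against both your current TNF dose and a tenth of it. Preincubate antibody and TNF for an hour at 37°C before adding them to the cells. Include untreated cells, antibody alone and TNF with an isotype control. If rescue improves with more antibody or less TNF, use the lowest TNF dose giving about 80% killing from then on.

If rescue stays weak, check that the antibody is validated against your TNF species. Both human and mouse TNF kill L929 cells, but many antibodies neutralize only one well, so you may need to switch to the matching cytokine.

If rescue levels off and you use actinomycin D, the remaining death may come from the sensitizer itself. Include wells with actinomycin D alone and use them as your 100% viability reference. About 1 µg/mL for 18 to 24 hours is usual, but try 0.25 to 0.5 µg/mL if those wells look unhealthy. Death with antibody alone would instead suggest a preservative such as azide, which calls for a preservative-free preparation.

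Finally, repeated freezing and thawing can reduce activity, so use a fresh aliquot if you have one. If a large excess still fails against the correct TNF with healthy controls, send us the lot number, TNF source and dose, and raw plate readings so we can investigate the lot and discuss a replacement.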